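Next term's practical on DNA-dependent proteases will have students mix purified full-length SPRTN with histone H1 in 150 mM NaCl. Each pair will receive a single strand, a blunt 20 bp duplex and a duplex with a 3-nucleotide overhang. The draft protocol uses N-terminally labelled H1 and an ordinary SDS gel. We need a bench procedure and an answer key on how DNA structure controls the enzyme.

A key written from a quick look at the main band could wrongly list the blunt duplex as inactive. It triggers a clip of about 2 kDa from H1's labelled C-terminus, which an N-terminal dye might conceal, though that failure is untested.

1. Supply H1 with Cy5 on an introduced C-terminal cysteine, so the released peptide is fluorescent. Remove free dye, which could be confused with product.
2. Purify the annealed duplexes, because leftover single strands also activate SPRTN.
3. Have students incubate 2 µM SPRTN, 1 µM H1 and 2.7 µM DNA at 30°C, taking samples across two hours. Add no-DNA and inactive-enzyme tubes to define background.
4. Choose a gel that retains the peptide, trying Tris-Tricine first, and stop it with the front still on, so the product is not lost.
5. Image complete lanes before staining, since the peptide lies far below H1.
6. Credit any product rising above background as cleavage. List all three DNAs as activators in the key, with single strands also giving larger labelled fragments and the overhang acting fastest.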